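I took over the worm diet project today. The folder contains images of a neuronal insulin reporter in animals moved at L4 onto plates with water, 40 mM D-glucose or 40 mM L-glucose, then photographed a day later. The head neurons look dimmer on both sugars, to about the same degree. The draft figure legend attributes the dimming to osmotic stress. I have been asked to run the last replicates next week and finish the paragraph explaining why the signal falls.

I can't support that legend yet. The match suggests that metabolism is unnecessary, but L-glucose could be dimming these neurons through properties it shares with ordinary glucose. I need sorbitol beside the other three conditions in every new replicate, so I'll spread 400 µL of 1 M stock per 10 mL plate. Then I'll compare each glucose directly against it. If sorbitol dims the neurons equally, the osmotic explanation holds up. If both glucoses dim them more, the evidence favors glucose itself. Until then, my paragraph will say that the cause is unresolved.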